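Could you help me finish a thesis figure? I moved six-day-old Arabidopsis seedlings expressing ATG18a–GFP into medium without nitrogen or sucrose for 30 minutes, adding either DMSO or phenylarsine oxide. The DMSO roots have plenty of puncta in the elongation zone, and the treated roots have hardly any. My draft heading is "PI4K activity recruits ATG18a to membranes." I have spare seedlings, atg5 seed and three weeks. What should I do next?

The natural first move is to image another early marker, but it would share the same weakness. Proteins can look diffuse while remaining, or building up, on tiny stalled membranes. Spend your weeks on fractionation.

1. Harvest unstarved, starved DMSO and starved inhibitor roots under your exact imaging conditions.
2. Homogenize cold in detergent-free sucrose buffer. Clear twice (1,600 × g, 15 minutes), save lysate, and pellet membranes (137,000 × g, 20 minutes).
3. Probe lysate, supernatant and pellet for ATG18a, ATG12–ATG5, membrane marker PIP2;7 and soluble marker UGPase. Divide each inhibitor pellet's target/PIP2;7 ratio by its DMSO counterpart.
4. Measure ATG8–PE at 30 minutes on a 13% gel with 6 M urea, using atg5 to identify the band.

Your heading gains support only if ATG18a leaves the pellet while its total holds. Retention with less ATG8–PE suggests a block after binding, at or before lipidation. If both persist, suspect assembly.

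Exclude aggregates by flotation. Phenylarsine oxide alone is thin evidence because it has other targets, so check viability and PI4P depletion, and seek genetic confirmation.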